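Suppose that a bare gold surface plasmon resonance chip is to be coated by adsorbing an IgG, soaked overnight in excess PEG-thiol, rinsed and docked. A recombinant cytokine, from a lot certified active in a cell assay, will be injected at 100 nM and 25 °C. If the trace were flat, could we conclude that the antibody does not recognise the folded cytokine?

Misfolded antigen is the first explanation that most people would offer, but the lot's biological activity argues against it. Less obviously, the sensing layer must share a limited area with something applied later and in abundance. Molecules held by weak contacts can gradually yield to stronger binders, and the signal that depends on them falls. A comparable shortfall affects the counting of DNA breaks, where natural nucleotides probably outrun fluorescent ones onto broken ends, so that real breaks give no light.

On the chip, gold is the contested resource and thiol the favoured contestant. A flat trace might therefore mean that little antibody remains, and a useful clone could be rejected.

On citrate gold nanoparticles, adsorbed antibody can fall below detection after overnight thiol treatment and washing, probably because it is displaced. Attachment through a sulfur-terminated PEG linker leaves about half the input. Laboratories report differing outcomes, and a flat chip may behave differently, so draw no conclusion until retention has been checked. React some IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody and pH 8.6, overnight at 4 °C. Prepare linked, adsorbed and PEG-only surfaces, and inject the cytokine followed by anti-IgG. Count a flat cytokine trace against the clone only where anti-IgG confirms that ample antibody is present.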